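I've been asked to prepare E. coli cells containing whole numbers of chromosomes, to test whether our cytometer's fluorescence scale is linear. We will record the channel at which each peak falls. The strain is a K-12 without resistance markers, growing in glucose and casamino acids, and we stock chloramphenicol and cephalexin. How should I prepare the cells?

Drug resistance would be the obvious obstacle, but this strain carries no markers. The natural method is a runout, which leaves cells active for hours, and whatever hasn't been stopped in that time will carry them away from their starting state.

With chloramphenicol, initiation can persist after translation ends, moving cells from two chromosomes to four, or four to eight. Not every lab finds this. If I were counting origins, I'd call the result an upper bound and check it against rifampicin plus cephalexin.

But I only need peak positions. The extra rounds finish, so they alter how many cells occupy each peak, while eight chromosomes still hold twice the DNA of four. I'll give exponential cells chloramphenicol (200 µg/ml) and cephalexin (36 µg/ml) for four hours, then fix and stain as usual.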